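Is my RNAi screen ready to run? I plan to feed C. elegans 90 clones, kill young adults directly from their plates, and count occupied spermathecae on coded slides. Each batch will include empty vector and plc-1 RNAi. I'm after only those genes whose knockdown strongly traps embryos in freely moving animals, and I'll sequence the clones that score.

Best answer: A score of the final outcome always makes me ask whether something else could keep that outcome normal. Fly neurons that barely spike can still show normal axonal calcium, probably because slow voltage changes let calcium in anyway. Likewise, a knockdown can show ordinary occupancy yet fail most transits in immobilized worms, possibly because crawling helps expel embryos.

That costs you a hit only if you want genes whose loss a moving worm can cover for. You want strong trapping in moving worms, so those genes fall outside your search, and the count is an adequate first filter.

Run it as written. Check that plc-1 approaches 100% occupancy, and advance the clones that stand well above empty vector.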